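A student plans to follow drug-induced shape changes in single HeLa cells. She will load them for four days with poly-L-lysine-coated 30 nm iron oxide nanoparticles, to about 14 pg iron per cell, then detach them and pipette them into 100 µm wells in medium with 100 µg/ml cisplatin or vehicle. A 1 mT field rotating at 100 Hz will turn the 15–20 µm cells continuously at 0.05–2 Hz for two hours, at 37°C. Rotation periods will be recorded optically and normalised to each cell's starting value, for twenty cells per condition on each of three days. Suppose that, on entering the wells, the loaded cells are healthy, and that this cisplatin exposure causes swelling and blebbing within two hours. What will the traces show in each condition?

I'll start with what sets the period. The cells turn at 0.05–2 Hz in a 100 Hz field, so they slip continuously, and their speed reflects a roughly constant magnetic torque balanced against viscous drag. The period should then scale with effective volume and shape, and normalising removes differences in iron loading.

Could two hours of spinning itself injure them? Surface shear stress on a rotating sphere is about three times viscosity times angular speed. At 2 Hz in warm medium, I get roughly 0.03 Pa, and most cells will experience less. Blood vessel linings routinely bear about 1 Pa, and acute damage generally takes more still. Shear therefore looks too weak by well over an order of magnitude.

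I also wonder about heating. Fourteen picograms of iron is about 20 pg of oxide, with a saturated moment of roughly 10⁻¹² A·m². Even at maximal lag, a 1 mT field at 100 Hz could deposit only about a picowatt. That is below the cell's own metabolic output and would warm it by far less than a millionth of a degree. Magnetic hyperthermia uses frequencies over a thousand times higher, with stronger fields.

Might the torque run down? Iron is lost through degradation and diluted by division over days, so two hours should change it by a few percent at most. By comparison, a 10% increase in diameter adds about 33% to the drag.

I expect the vehicle traces to stay near 1, with small fluctuations. The cisplatin traces should climb above 1 as cells swell and bleb, at different times in different cells and with irregular steps. Diameter increases of 10–25% would give normalised periods of roughly 1.3–2, with large blebs adding more. That divergence can reasonably be read as drug-induced shape change.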